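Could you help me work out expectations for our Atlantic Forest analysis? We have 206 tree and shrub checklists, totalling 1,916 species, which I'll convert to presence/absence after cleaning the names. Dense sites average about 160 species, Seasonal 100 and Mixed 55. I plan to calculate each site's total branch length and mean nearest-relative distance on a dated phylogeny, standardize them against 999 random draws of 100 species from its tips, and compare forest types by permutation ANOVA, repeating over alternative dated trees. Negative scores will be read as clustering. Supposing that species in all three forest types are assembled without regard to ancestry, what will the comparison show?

You will very probably find strong differences among forest types even though assembly is random, because sites of different richness are all being compared with draws of 100 species.

Total branch length rises as species are added. Dense sites, with about 160 species, will therefore score positive, while Mixed sites, with about 55, will score strongly negative and appear clustered. Nearest-relative distance falls as species are added, because each is more likely to have a close relative present. On that metric, Dense sites will appear clustered and Mixed sites overdispersed. Seasonal sites will average near zero on both.

With 206 sites, the permutation ANOVA should readily detect these shifts. Alternative dated trees will reproduce them, since the richness mismatch is the same on every tree.

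Instead, standardize each site against draws of its own species count, or shuffle the tip labels while keeping the site matrix fixed. Under your supposition, all three types should then centre near zero, with no systematic difference in clustering.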